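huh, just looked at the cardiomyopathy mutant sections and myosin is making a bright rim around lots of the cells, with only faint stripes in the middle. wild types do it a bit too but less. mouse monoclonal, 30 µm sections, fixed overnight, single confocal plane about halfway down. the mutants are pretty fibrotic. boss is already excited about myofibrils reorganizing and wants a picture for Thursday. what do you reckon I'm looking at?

Probably a staining artifact, so I'd warn your boss before Thursday. There are two main suspects, and you could have both.

- Your anti-mouse secondary may be detecting endogenous IgG around the cells, which is often more abundant in fibrotic hearts. That's my first bet. Block with unconjugated anti-mouse Fab, or use a directly labeled or rabbit primary.
- The antibody may be reaching only the outer myofibrils in thick, well-fixed tissue. Myosin signal can fade within a few microns of the surface, and you're about 15 µm down. Cut at 8 to 10 µm and try citrate retrieval, or give floating sections 0.5% Triton and 48 hours in primary.

Today, take a z-stack through an existing slide. If cells opened at the cut surface are striped right across but deeper ones have only rims, it's penetration. Look closely at the rim too, since a smooth line outside the cell suggests IgG, while a striated one inside suggests myosin.

Then run secondary-only sections from both genotypes at the same imaging settings. A persisting rim isn't myosin, and an unstained section will show whether it's autofluorescence. Alongside, restain thin sections with the Fab block, WGA for borders and phalloidin on sections without retrieval. Phalloidin penetrates easily, so full-width stripes mean the central myofibrils are there.

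If stripes stay faint, compare brief PFA with plain 3% glyoxal in PBS overnight at 4°C on your next hearts. Both can stain mouse heart better than overnight PFA, probably through lighter crosslinking. Leave out the ethanol and especially the acetic acid in brain glyoxal recipes, since strongly acidified mixes can wipe out sarcomere staining.

I'd believe reorganization if the rim survives those controls, lies inside the WGA outline and appears with a second sarcomeric marker across several animals. For Thursday, show that thin-section comparison beside wild type.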